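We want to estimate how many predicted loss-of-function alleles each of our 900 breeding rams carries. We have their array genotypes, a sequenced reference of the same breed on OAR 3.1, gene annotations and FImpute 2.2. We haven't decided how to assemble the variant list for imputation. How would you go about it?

Your totals will add up inferred values whose support varies from place to place. Where many alternatives share only a few distinguishing observations, inference becomes guesswork, however tidy the output looks.

For your rams, the weak places are blocks with unusually many sequence variants and few array markers, probably too few to identify haplotypes. Miscalled alleles there could distort the ranking. Such a block can even halt FImpute, leaving a whole chromosome out of your totals.

Start from the normally filtered variants, then count them and the array markers in 1-Mb windows. Flag windows that are low in markers and high in variants relative to the chromosome median. Exclude 70–74 Mb on chromosome 10, which can block your version, from reference, targets and map, and renumber the indices. Should another chromosome fail, remove its most extreme flagged block and retry. Keep the other flagged windows, but report their allele counts separately as uncertain.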